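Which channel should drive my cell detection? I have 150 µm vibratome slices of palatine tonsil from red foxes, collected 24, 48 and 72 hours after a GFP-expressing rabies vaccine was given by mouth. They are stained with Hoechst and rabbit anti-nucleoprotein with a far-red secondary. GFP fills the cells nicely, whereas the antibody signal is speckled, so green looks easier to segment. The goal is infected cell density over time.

Use the nucleoprotein (N) channel. Cytoplasmic speckles are what you should expect from viral inclusions. At 24 hours either channel should identify the same cells, but by 48 and 72 hours some cells with plenty of N have no detectable GFP. The inclusions probably outlast the soluble reporter. Segmenting on green would drop those cells and bend your curve downward, even if you confirmed every detection with N.

Locate foci in far-red tiled overviews and take sequential stacks. Segment nuclei, then call a cell infected if the surrounding cytoplasm exceeds an N threshold based on unvaccinated tonsil and secondary-only slices. Flag debris and signal confined to phagosomes. Measure GFP once those calls are fixed.

Your density is (double-positive cells + N-only cells) / surveyed volume, with focus-free regions included in the volume.

The mismatch has been described only qualitatively in a few animals, so there is no correction factor to borrow. Plot the fraction of N-positive cells lacking GFP for each fox and time to see how much green segmentation would have missed.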